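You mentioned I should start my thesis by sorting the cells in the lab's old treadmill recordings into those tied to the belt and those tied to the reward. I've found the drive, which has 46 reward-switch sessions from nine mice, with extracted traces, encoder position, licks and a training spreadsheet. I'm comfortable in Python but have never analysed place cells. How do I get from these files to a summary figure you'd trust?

The core test is whether each cell's field stays put or moves with the reward. Get one good session working first, beginning with a lick raster to confirm that the mouse learned the new site.

Align position to imaging frames, split into laps, and keep running above 2 cm/s. Using neuropil-corrected, deconvolved traces, compute mean activity in 5 cm bins with light circular smoothing. Make separate maps before and after the switch, omitting laps before licking adapts. Call a cell tuned if its spatial information beats the 95th percentile of 1,000 shuffles that rotate each lap independently.

For cells tuned in both blocks, measure the circular peak shift. Within about 15 cm of zero is belt-tied, and within 15 cm of the reward displacement is reward-tied. Skip sessions where those windows overlap, and keep categories for remapped, gained and lost fields. Estimate chance by shuffling cell identities, and run a fake switch within the pre-switch laps, which should yield almost no reward cells.

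The figure I'd trust shows example cells lap by lap, before and after heatmaps sorted on held-out laps, a shift histogram, and category fractions against chance with one point per mouse, since your n is nine.

Before pooling, plot those fractions against belt order, days on the belt and previous switches from the spreadsheet, because experience may change the mix. Reward-tied cells can dominate on a mouse's second belt even after days of training. This varies between labs, so check it in your data, keeping first and later belts separate even if both are logged as familiar.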